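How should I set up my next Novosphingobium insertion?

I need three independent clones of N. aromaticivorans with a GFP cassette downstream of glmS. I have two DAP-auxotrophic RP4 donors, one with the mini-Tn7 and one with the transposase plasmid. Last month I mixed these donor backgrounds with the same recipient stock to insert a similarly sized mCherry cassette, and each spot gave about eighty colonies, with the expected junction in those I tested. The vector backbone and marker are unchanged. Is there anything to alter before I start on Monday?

You can keep your triparental mating as it is.

Extra measures matter when two donors and a recipient give too few integrants. Wild-type Rhodobacter sphaeroides can give none, and Novosphingobium yields can be low or erratic. In those cases, a fourth strain carrying an RP4 helper improves recovery, and in Rhodobacter it also helps to express transposase in the recipient beforehand. However, your own recipient already gives about eighty colonies per spot with this delivery system, and you have verified insertions among them. You need three. Even a tenfold drop would leave enough, so more strains would only add work.

1. Grow the recipient and both donors as before, supplying the donors with DAP and their plasmid antibiotics.
2. Wash the cultures and reuse last month's proportions. If you did not record them, adjust each to OD600 3 and start with 1 mL recipient, 200 µL transposase donor and 400 µL transposon donor.
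3. Prepare at least three separate mixtures, because colonies from one spot could be siblings.
4. Pellet at 4,000 × g, spot on antibiotic-free agar with DAP, and incubate at 30°C for your usual mating time. Four hours is a reasonable default.
5. Resuspend each spot in 1 mL. Plate dilutions and the concentrated remainder on selective medium without DAP, which prevents the donors from growing.
6. Count viable recipients on plates with neither antibiotic nor DAP. Divide resistant CFU by total recipient CFU, correcting for dilution, and record that frequency for planning future work.
7. Streak a couple of colonies from each mating to purity, confirm the glmS junction by PCR, and measure GFP fluorescence.
8. Compare growth with the parent in the medium you will use for experiments, then freeze one verified clone from each mating.

With the yield you already have, one round should supply all three clones.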